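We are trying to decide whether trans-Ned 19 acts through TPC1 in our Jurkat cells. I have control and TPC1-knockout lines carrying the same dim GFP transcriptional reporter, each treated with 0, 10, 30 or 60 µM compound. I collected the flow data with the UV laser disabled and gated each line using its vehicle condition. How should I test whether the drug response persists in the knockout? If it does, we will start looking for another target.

Fix the gates before comparing genotypes. Trans-Ned 19 can contribute green signal despite the disabled UV laser, so vehicle gates can yield a consistent, dose-dependent rise in both lines that mimics a TPC1-independent response.

1. Repeat the experiment with reporter-free versions of both lines at all four doses, matching handling and instrument settings.
2. Place a threshold at each reporter-free sample's 99.5th percentile.
3. Score each reporter sample against the threshold for its own line and dose.
4. Test the genotype-by-dose interaction on those frequencies before pursuing another target.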